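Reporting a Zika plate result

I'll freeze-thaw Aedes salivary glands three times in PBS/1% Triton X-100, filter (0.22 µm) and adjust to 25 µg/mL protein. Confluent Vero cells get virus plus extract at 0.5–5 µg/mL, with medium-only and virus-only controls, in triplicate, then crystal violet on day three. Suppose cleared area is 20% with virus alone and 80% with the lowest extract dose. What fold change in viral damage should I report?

Crystal violet measures how much cell layer remains attached. Reading clearance as viral damage works for virus in ordinary medium because nothing else in the inoculum removes cells. Your extract may lack that property, since it was made in 1% Triton X-100, which passes straight through a 0.22 µm filter.

If the 25 µg/mL stock still contains 1% Triton, your lowest dose is a 1:50 dilution, giving 0.02%, and your highest gives 0.2%. The lower figure is already around the critical micelle concentration, roughly 0.015%, where Triton lyses cultured cells. Serum offers some protection, but I would expect substantial killing at the lowest dose and stripped wells at the higher ones. Diluting the lysate with detergent-free buffer would help, but it would take roughly tenfold or more to make the lowest dose reasonably safe, and the highest could remain lytic. Neither of your controls contains detergent, so neither would reveal this.

Triton can also disrupt Zika's envelope, so these wells could have more clearance despite less infection.

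I wouldn't report a fold change in viral damage. The cleared area rose fourfold, but detergent toxicity is the likeliest cause. Remake the extract by freeze-thawing or sonicating in plain PBS, and include extract without virus at every dose. To check the existing preparation, run matched Triton buffer with and without virus, and look for cell loss within the first few hours, before Zika could cause it. Confirm any remaining enhancement by titrating infectious virus from the supernatants.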